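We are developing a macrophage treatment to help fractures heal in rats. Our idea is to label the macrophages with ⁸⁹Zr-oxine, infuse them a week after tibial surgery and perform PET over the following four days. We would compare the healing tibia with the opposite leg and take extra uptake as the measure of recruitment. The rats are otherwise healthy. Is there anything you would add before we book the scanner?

I would add deferoxamine. Macrophages that die anywhere in the body release zirconium, and mineralizing callus may collect it more readily than normal bone. The opposite leg cannot correct for that, and killed-cell controls would merely expose it.

The mouse regimen is 50 mg/kg intramuscularly, beginning 30 minutes before cells and continuing three times daily until scanning finishes. Early, sustained dosing gets most escaped metal excreted before bone traps it. Deferiprone is preferable only if you move to ⁶⁸Ga.

The regimen is not established in rats, so run an approved pilot giving free ⁸⁹Zr to fractured animals with and without deferoxamine. That measures residual callus background. Check tolerability too, and whether iron chelation changes healing or macrophage behavior, which could make it unsuitable.

Then image labeled cells with and without treatment, taking the difference as an estimate of removable background. Live cells apparently keep their label, but compare yours in chelator and buffer, including a detergent-lysed control. Count callus, marrow and bone separately afterward. Uptake exceeding residual background supports recruitment, though it does not prove the cells are alive.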